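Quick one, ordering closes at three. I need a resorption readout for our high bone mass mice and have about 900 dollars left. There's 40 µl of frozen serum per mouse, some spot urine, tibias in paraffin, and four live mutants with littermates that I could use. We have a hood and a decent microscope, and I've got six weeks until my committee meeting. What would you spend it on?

I'd spend it on a pit assay using cells from your four mutants and their littermates. Order about 50 bovine cortical bone slices, mouse RANKL, M-CSF, TRAP staining reagents and toluidine blue. Allow roughly $200 for slices, $450 for cytokines and $200 for stains, but check prices and delivery dates. This tests directly whether the osteoclasts resorb. Serum CTX would take most of the budget and can be high even when they barely work, probably because the extra bone carries many more of them. Dividing by TRAcP 5b isn't a safe fix, since some resorption defects also reduce TRAP secretion.

Expand marrow cells in 25 to 30 ng/ml M-CSF for three days. Take spleens too, and use those for both genotypes if the mutant bones won't flush. Seed about 20,000 cells per slice in a 96-well plate, in triplicate, with M-CSF and 50 ng/ml RANKL. Feed every two to three days for 10 to 14 days, with parallel wells on plastic so you can watch fusion. TRAP stain and count the osteoclasts, then swab them off, stain with 1% toluidine blue and measure pit area in ImageJ. Report area per osteoclast, with each mouse as one replicate.

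Start with a spare wild type to check the reagents, which still leaves time for the real run. Freeze spare cells for a repeat and spent medium for CTX later.

Meanwhile, stain the tibias with TRAP and toluidine blue. Cartilage remnants persisting well below the growth plate support poor resorption in vivo, and the osteoclast counts separate missing cells from ineffective ones. That gives you something for the committee even if the cultures fail. If both pits and histology look normal, look next at bone formation.

Keep the serum and urine frozen. If slices can't arrive within two weeks, try borrowing bone or dentine slices, or order calcium phosphate plates, which test mineral dissolution only.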